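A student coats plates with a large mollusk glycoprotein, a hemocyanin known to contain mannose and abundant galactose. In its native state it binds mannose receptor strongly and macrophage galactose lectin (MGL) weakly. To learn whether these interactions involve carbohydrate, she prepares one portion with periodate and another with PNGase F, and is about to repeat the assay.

Periodate modifies only part of a complex glycan, because residues lacking vicinal diols, including 3-substituted galactose and GalNAc, escape it.

**1. What should she predict for each receptor after oxidation?**

Mannose receptor binding should fall, since it relies on exposed, vulnerable sugars. MGL binding should rise. Weak recognition despite abundant galactose suggests hidden ligands, which damage to outer residues may uncover. That mechanism is unproven, so she should titrate periodate beside a mock-treated sample to check the direction for her protein.

**2. Would unchanged MGL binding after PNGase F show that MGL recognizes the polypeptide?**

It would not. The enzyme leaves O-glycans and core α1-3-fucosylated N-glycans behind, so neither of her preparations is free of sugar.

**3. How can she distinguish a real gain from stickiness?**

She should test other Fc-tagged receptors on the oxidized hemocyanin, and MGL on an oxidized nonbinding glycoprotein. Sugar recognition should be confined to particular pairs, survive reduction of residual aldehydes, and be suppressed by EDTA or free GalNAc.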